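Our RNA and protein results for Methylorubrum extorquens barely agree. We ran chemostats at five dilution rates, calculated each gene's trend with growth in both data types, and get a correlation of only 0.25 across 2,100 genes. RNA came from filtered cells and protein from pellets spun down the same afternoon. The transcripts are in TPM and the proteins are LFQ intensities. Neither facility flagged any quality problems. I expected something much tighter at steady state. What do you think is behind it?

Most likely you're correlating a lot of slopes that are mainly noise. Many genes change little with growth, and five points give a trend that is often uncertain even in sign, so the overall correlation can be low even when both datasets pass quality control. The tighter figures usually quoted compare abundance across genes, which is much easier.

Check that first by plotting log TPM against log protein abundance at each dilution rate, ideally using iBAQ. Around 0.5 to 0.7 is ordinary, while much less suggests an identifier problem. Then refit the log2 slopes using well-covered transcripts and proteins with at least two peptides and no imputed values. Select genes with clear RNA trends and see whether their proteins follow. If agreement climbs sharply, noise is your main answer. With replicate chemostats, correlating slopes between replicates shows how much agreement you could expect. If noise is the limit and you can get further growth series, fit each separately and average each gene's slopes within each data type, weighting by 1/SE² so uncertain fits count less.

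Next I'd suspect normalisation. TPM is sensitive to a few dominant RNAs, such as residual rRNA, tmRNA or methanol dehydrogenase transcripts. Remove structural RNAs and renormalise the counts with DESeq2. This mainly shifts all slopes together, so it will fix disagreements in sign more than the correlation. Also drop each dilution rate in turn, since one swapped or unsettled sample at either end can spoil every slope.

Harvesting comes third. Bacterial mRNA turns over in minutes, and cells leaving a chemostat exhaust their substrate quickly, while the proteome barely moves during a spin. Look for starvation and general stress transcripts among the discordant genes, and check whether filtration time varied with dilution rate. If so, repeat only the RNA, sampling straight into cold phenol-ethanol after at least five volume changes.

Whatever remains among well-measured genes may be real. Stable proteins are cleared mainly by growth, whereas degraded ones gain relative share as growth quickens, and translation can change too. If gene-level trends stay noisy, compare median slopes for ribosomes, methanol oxidation and the serine cycle, where averaging should reveal any shared response.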